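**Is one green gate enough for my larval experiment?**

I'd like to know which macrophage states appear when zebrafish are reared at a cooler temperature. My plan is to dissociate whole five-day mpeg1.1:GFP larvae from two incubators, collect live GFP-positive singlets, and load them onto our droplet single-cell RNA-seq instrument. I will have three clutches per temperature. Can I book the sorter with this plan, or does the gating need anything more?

Your gating is fine for this job.

It would need more thought if the cells were going to be lysed together for a macrophage-specific bulk profile. Green cells from whole larvae of that age include some with neutrophil, metaphocyte, dendritic-like or NK-like markers, along with unidentified cells expressing skin and collagen genes. A bulk library merges all their RNA, which is why that design calls for a purity count first.

You are loading a droplet instrument, though, so transcripts will be barcoded cell by cell. The sort only has to make macrophages plentiful enough to study, and you decide which cells they are afterwards. You don't need another reporter or a purity threshold at the sorter.

Follow the ordinary workflow. Hold the gates constant, filter out doublets and poor-quality cells, and annotate clusters by their markers, using genes such as *mfap4* to find the macrophages. Compare their states between temperatures with clutch as the replicate, and confirm the interesting cells by HCR in situ hybridization. Go ahead and book the GFP-only sort.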